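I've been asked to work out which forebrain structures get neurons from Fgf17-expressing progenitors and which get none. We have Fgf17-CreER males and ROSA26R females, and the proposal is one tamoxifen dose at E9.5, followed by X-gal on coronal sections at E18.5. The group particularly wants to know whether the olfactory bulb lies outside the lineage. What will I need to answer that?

The bulb could stay white and still contain descendants. Recombination is my first suspect, because suitable drivers make ROSA26R label most adult forebrain neurons. I'll compare E8.5 and E9.5 pulses and confirm that Cre acts efficiently before bulb neurons are born.

Limited evidence suggests the reporter also misses some neurons. Labs' results differ, so I'll check ours by co-staining for β-gal and a neuronal marker. I'll also cross the driver separately to the neuronal Tau reporter, matching treatment, age and sections. If both stay blank across litters, I'll report no contribution detected with this driver, these pulses and these reporters.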